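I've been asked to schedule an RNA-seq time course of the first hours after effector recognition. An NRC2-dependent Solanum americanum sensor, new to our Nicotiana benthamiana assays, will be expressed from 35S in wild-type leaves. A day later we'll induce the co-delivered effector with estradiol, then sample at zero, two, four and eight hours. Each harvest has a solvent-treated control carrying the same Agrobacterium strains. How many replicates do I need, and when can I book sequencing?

Most people would worry about responses to Agrobacterium, but the matched controls carry the same bacteria.

I'm less comfortable with the day that an imported receptor spends among the host's signalling proteins before my clock starts. Components from different species can turn each other on without a stimulus. When they do, the supposed resting state is already a response.

My sensor would have 24 hours with N. benthamiana's NRC helpers. If it fires them, both treated and control leaves will be defending themselves, or dying, by time zero. Induction would add little, and I'd miss the very early genes I'm after. Extra replicates couldn't recover a baseline that never existed.

A foreign sensor can activate those resident NRCs without effector, and turning down the promoter may not help. So the calendar starts with a pilot: sensor alone in wild type and nrc2/3/4, scored at three days. If it's quiet in wild type and responds to the effector there, the plan stands. If it kills wild type only, I'll change to the knockout and test S. americanum NRC2, which must be silent with and without the sensor and must support a known compatible pair. Sensor, verified helper and inducible effector will then go in together, starting at an OD600 of 0.2. I'll pencil in four independent batches, sow both genotypes now, and book sequencing only when I have a pairing that stays healthy until induction.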